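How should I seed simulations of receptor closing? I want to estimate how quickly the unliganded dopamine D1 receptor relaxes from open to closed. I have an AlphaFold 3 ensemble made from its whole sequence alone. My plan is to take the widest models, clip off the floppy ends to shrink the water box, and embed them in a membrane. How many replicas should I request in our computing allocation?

Best answer: Settle where the starting structures came from before budgeting replicas. By selecting the widest models, you may be selecting those in which AlphaFold 3 threaded the C-terminal tail into the pocket used by G protein and arrestin. Even a tail with dismal confidence scores can bias the surrounding helices. Once you clip it away, your simulations could be timing the collapse of a hole left by a prediction artifact. More replicas would only measure that more precisely.

Look at the unclipped models to see whether width goes with tail insertion. Then make your cut in the submitted sequence, a few residues past helix 8, and build a new ensemble of about 100 models. Check that helix 8 is intact, and compare the Cα distance between positions 3.50 and 6.36 across both ensembles.

If open models remain, they are candidate starting points, although they may reflect training bias. Check them against experimental active D1 structures. If none remain, start from an experimental active structure and describe the simulation as relaxation after removal of its partners.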